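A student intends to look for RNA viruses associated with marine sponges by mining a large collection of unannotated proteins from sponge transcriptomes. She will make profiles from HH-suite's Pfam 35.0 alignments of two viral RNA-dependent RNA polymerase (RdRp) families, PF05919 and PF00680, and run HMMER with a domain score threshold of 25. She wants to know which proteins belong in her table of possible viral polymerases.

**Question 1. What would her table contain if she entered every hit under its profile's name?**

It would consist mainly of proteins that resemble reverse transcriptases (RTs) more than RdRps. That is how these two profiles behave on large sets of uncharacterized proteins at this threshold, and the table could be about ten times too long. The leading explanation is that each alignment holds RT-like sequences as well as RdRps. It remains possible that RTs, being common and distantly related, would pass even a profile built without them.

**Question 2. How should she decide which hits to enter?**

She should make each hit face both alternatives. First, she builds a phylogenetic tree from each alignment. She finds the RdRp group by looking for named RdRps, and the RT group by looking for known members such as maturases and group II intron proteins. She then builds a separate profile from each group and scores all her hits against both.

A protein stays only if its RdRp score is the higher one. This comparison matters most, because a protein can clear the threshold against an RdRp profile while fitting an RT profile far better. It is useful whichever explanation for the excess is right.

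**Question 3. Could she just raise the threshold, and what should she finally report?**

A higher threshold still asks only how well a protein fits the original profile, and it may discard divergent viruses. Researchers have used the paired profiles in practice, but have not established whether they outperform a stricter threshold or how many true RdRps they sacrifice. Her reason to choose them is that they directly ask which family a protein resembles more.

She should run the survivors through BLAST and PalmScan, drop those with a strong RT match or an RT-like core, and report the rest as candidate viral RdRps.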